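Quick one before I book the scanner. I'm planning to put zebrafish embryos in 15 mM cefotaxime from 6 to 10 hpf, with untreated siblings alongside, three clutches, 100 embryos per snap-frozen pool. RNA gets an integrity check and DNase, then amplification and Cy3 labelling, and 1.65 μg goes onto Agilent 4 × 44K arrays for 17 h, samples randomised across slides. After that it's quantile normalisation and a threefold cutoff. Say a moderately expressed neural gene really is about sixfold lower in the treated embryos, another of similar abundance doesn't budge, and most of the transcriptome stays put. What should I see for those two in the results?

If I imagine missing this gene despite intact RNA and clean array controls, I first suspect its probe. Background or cross-hybridisation adds signal to both groups and compresses the ratio. To turn sixfold into threefold, though, that extra signal would have to equal a quarter of the gene's true control signal: 600 versus 100 would become 750 versus 250. That is plausible near the detection floor, but unlikely for a moderately expressed transcript on a well-matched 60-mer probe.

Working further back, I wonder whether normalisation or amplification could erase the difference. Quantile normalisation misleads when much of the transcriptome shifts together, but here most of it stays put, so one gene can simply fall in rank. Amplification and labelling favour some sequences, but each transcript is compared with itself using the same dye, so those biases largely cancel. They would need to differ about twofold between groups to threaten the call, and nothing here suggests that. The 1.65 μg load and 17 h hybridisation are standard for this format.

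I would expect the neural gene to read close to sixfold lower in treated embryos, perhaps roughly four- to sixfold with mild compression. That is a log2 ratio of about −2 to −2.6, comfortably beyond your cutoff of −1.58. The unchanged gene should sit near a log2 ratio of zero and stay off the list. I'd book the scanner.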